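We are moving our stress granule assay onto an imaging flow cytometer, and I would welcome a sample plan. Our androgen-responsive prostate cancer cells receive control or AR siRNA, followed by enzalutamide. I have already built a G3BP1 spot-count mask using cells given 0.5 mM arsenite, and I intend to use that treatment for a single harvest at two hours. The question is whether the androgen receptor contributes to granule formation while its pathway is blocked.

First find an arsenite dose that produces granules only when enzalutamide is present. Give control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours, followed by an hour at 0, 10, 20, 50 or 100 µM arsenite. Keep the lowest concentration that clearly fills your spot-positive gate with the drug while either agent alone leaves it at baseline. Expect about 20 µM, and check your mask against those images.

At 0.5 mM, general stress probably overwhelms AR's contribution, which vanishes beyond about 100 µM. Acquiring more events will not restore it. Even the half-maximal dose for vehicle cells is too strong, because enzalutamide lowers the assembly threshold.

Next, replace the two-hour harvest with samples fixed at 30, 60 and 75 minutes, keeping handling times equal. Compare AR siRNA with control under the combined treatment. The knockdown should lag in the first two samples and draw level around the third, which indicates slower assembly.

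This window derives from a single line and siRNA, so follow your controls' pace and verify with a second siRNA.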